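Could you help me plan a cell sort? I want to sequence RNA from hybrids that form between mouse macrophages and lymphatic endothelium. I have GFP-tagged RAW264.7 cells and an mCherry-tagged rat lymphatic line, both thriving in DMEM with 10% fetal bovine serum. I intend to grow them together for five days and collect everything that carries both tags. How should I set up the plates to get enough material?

Take the serum away once the cells have attached, because your usual medium will leave almost nothing to sort. Plate macrophages and endothelial cells at 1:2.5 in 5% serum overnight. Rinse three times with calcium- and magnesium-free DPBS, then culture for five days in low-glucose DMEM containing 1% bovine serum albumin, without serum or growth factors. This can lift double-positive cells from a percent or two to around three in ten mCherry cells. Before sequencing, inspect some for shared cytoplasm and multiple intact nuclei, since macrophages that eat dying neighbors also carry both tags.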